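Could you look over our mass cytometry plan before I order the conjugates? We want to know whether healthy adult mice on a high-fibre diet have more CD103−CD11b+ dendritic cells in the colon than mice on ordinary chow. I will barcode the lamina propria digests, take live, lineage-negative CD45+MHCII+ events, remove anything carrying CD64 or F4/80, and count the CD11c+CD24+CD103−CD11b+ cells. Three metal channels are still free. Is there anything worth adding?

Your macrophage exclusion rests on CD64 and F4/80, and some colonic macrophages lack both, whatever instrument reads them. Give two free channels to CD14 and CD26. Roughly 30% of your final gate will probably be CD14+, a mixture of these macrophages and real dendritic cells (DCs), so removing everything CD14+ would undercount. Plot the two markers together, set CD14+CD26− macrophages aside, and count both CD14−CD26+ and CD14+CD26+ cells as DCs, measuring their share in every mouse. This scheme comes from one laboratory, so check that sorted CD26− cells are the strongly phagocytic ones.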